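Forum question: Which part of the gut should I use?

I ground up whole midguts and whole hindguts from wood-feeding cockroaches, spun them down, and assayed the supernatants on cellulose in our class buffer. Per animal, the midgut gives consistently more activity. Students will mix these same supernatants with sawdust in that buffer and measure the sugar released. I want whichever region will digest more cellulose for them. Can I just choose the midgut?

Best answer: Your sawdust will meet the enzymes in a tube, after the tissue has been ground up. That makes the whole-segment extract the right thing to measure, so yes, choose the midgut.

Whole segments can mislead when the question is where a living insect digests swallowed wood. In the midgut, the peritrophic membrane holds particles away from the epithelium. Grinding releases wall enzymes that probably never touched those particles, and counting them can make the midgut appear to lead when the hindgut contents are actually more active. For that question, you would assay each region's contents and wall separately.

Your preparation has no such barrier. Any enzyme in the supernatant can reach the sawdust, wherever it sat in the cockroach, and removing the wall would only discard useful activity.

Keep homogenizing whole midguts, clarify the extract, and hold it on ice. Include extract-only and sawdust-only blanks, since both can contribute reducing sugar. Try the incubation before class, because untreated wood usually yields sugar more slowly than purified cellulose does.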